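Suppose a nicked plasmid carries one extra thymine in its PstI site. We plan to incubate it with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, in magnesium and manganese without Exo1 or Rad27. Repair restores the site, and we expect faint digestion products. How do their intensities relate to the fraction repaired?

PstI nicks the insertion-free strand of unrepaired +T sites. A nearby opposite-strand nick, probably from Mlh1-Pms1, completes the break. Therefore:

Fragments / (fragments + full-length linear DNA) = restored fraction + small unrepaired, broken fraction.

Omitting only polymerase measures the last term, assuming polymerase would leave those molecules alone. It may repair some, so subtraction may overcorrect.

Restoration also includes strand displacement by polymerase δ. Yeast Msh2-Msh6 suppresses this, so never subtract a reaction lacking it. Test mispair dependence with Msh2-Msh6(F337A).

Shrink the unrepaired term by choosing a cytosine-cytosine mispair, and report cleavage with and without polymerase.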